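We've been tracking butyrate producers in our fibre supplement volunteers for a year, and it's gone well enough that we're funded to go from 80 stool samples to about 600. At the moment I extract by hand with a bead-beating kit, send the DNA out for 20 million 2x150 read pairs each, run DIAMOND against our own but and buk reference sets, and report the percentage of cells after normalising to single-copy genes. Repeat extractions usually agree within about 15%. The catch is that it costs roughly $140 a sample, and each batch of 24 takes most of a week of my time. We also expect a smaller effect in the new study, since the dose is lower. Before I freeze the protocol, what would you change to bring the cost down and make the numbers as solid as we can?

I'd sequence about 5 million pairs per sample and move extraction to 96-well plates. Test the depth first by subsampling your existing 80 datasets to 2, 5 and 10 million pairs. A gene carried by 15% of cells should give roughly 300 pairs at 5 million, or 6% counting error, which would only lift a 15% technical error to about 16%. Check buk separately, and go deeper if it matters on its own and often falls below 100 pairs.

Use the plate version of your kit if there is one, keeping the bead beating because many butyrate producers are hard to lyse. A plate takes a day or two, with aliquoting the slow part. Get quotes for miniaturised libraries and outsourced extraction on all 600, since library preparation will now be a major cost. Around $50 to $80 a sample is a reasonable target. Before switching, run 24 old samples through the whole new workflow. qPCR is cheaper still, but primers miss some but diversity, so it's better suited to following a few known taxa.

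For the smaller effect, variation within each person probably matters more than your extraction error. I'd spend the savings on two or three stools per person at both baseline and endpoint, pooled within each timepoint if necessary. Run a power calculation from your first year's data, and adjust for baseline in the analysis. Keep each person's samples on one plate, balance treatment groups across plates, and give every plate a blank, a mock community and two aliquots of one homogenised stool. Freeze enough of that stool now for the entire study.

If your references don't already include related CoA transferases and kinases as decoys, add them and count only reads whose best hit is a true target, since background hits dilute a small change. Repeat extractions won't reveal those hits, so also count hbd, crt and bcd, which both routes need, in your existing data. Compare their abundance, taxa and trend with but and buk combined. Expect only rough agreement, since these genes also serve other pathways, but investigate any lineage with plenty of but or buk and none of the rest before counting it as a producer. Then fix the database, cutoffs and read length. Finally, consider adding a whole-cell spike-in to weighed stool, so you can tell whether producers increased per gram or other organisms declined.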